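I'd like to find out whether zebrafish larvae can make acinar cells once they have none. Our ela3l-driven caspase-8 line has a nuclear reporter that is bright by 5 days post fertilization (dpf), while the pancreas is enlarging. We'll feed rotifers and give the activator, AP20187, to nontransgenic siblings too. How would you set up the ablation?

Drug side effects are the usual worry, but your treated siblings will reveal those. I'm more concerned that you need to empty a compartment that is still filling, because a few overlooked cells can stand in for many. Mice stripped of nearly all neutrophils still degrade oxidation-sensitive implants, possibly because the few that keep arriving suffice.

Your late arrivals are probably immature acinar cells that turn on the transgene after washout. Treating at 5–7 dpf leaves about 6% of the tissue, and its expansion would mask the recovery you want to study.

However bright the reporter looks, wait for proliferation to fall. Apply 5 µM AP20187 from 7 to 9 dpf. Count nuclei two and four days after washout, following 48 hours of EdU, and confirm that dividing acinar cells are nearly absent. Expect a pause of about four days, then recovery, apparently from ela3l-negative progenitors.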